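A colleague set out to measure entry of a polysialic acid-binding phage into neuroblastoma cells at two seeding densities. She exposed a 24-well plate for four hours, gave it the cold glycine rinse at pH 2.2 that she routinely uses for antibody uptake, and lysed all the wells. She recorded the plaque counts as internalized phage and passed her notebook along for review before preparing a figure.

These counts cannot yet be called internalized phage. Acid can leave this kind of phage attached while damaging the cells, and any infectious particle remaining outside adds to the count. With every well lysed, there is no measure of that contribution. Switching to protease is unlikely to help, because inactivation is only partial.

She should repeat the experiment using soluble polysialic acid, which takes up the phage's binding sites so that it rinses away.

1. Set up matched wells at each density, and wash them twice with medium after exposure.
2. Add medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Perform this incubation three times, using fresh solution each time.
3. Give five PBS washes. Fix any imaging wells in 4% paraformaldehyde.
4. Trypsinize the rest briefly, move the cells to tubes, spin at 400 × g for four minutes, and wash twice in PBS.
5. Take up one pellet per pair in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, leave for an hour at room temperature, and vortex for another ten seconds.
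6. Handle its partner the same way, omitting lysis.
7. Titer both, and report the lysed count less the unlysed count.

The unlysed count must be a small fraction of the lysed one. If it is not, she should use more competitor or extra rounds.

The case against acid is qualitative and comes from one system, so her own controls matter. Cells loaded at 4 °C should strip to background, and fluorescent phage should vanish from the surface while persisting in vesicles. Free phage must also survive an hour in the lysis buffer. Finally, her legend should say that plaques reflect only phage still infectious at harvest, which may understate total entry over four hours.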